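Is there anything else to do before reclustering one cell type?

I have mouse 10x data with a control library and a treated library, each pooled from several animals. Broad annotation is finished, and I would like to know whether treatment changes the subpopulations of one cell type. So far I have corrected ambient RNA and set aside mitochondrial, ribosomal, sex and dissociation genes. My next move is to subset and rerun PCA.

Yes, find out which genes distinguish your libraries regardless of cell type. Once you subset, those genes look like a specific treatment response and can pull cells into separate clusters. Cmss1 and Cdk8 are easily overlooked examples, because they belong to none of your categories and can survive ambient correction.

Run `FoldChange()` between libraries inside every broad type. Intersect the genes with log2 values above 1, then do likewise for those below -1. A scattering of unrelated genes suggests an artifact, whereas a recognizable pathway could be a systemic response and should be retained.

Combine the apparent artifacts with Cmss1, Cdk8, Gm42418, Malat1 and your existing list. Take these out of the subset's `VariableFeatures()` before scaling and PCA, without deleting their counts, and be wary of them in differential expression.

Support for those four names is observational, and some datasets are unaffected. Cluster both ways to see whether your subpopulations keep coherent markers. Even then, you need replicate libraries to attribute a difference firmly to treatment.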